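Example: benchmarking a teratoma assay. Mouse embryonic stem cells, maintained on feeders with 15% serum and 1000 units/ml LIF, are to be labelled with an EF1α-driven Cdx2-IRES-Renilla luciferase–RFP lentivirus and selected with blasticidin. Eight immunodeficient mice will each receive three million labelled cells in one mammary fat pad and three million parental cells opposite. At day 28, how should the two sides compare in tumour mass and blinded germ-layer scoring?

A neutral label should leave the two sides similar, but this vector also expresses Cdx2 constitutively. Cdx2 antagonises Oct4 and drives mouse embryonic stem cells towards trophectoderm, even in LIF. Blasticidin selection will therefore enrich for cells that are losing pluripotency, and they may be difficult to expand. Cells that express little Cdx2 or silence it could still form some teratoma tissue, but a valid benchmark needs a reporter-only vector.

The sides should therefore differ at day 28. Parental cells should form substantial teratomas containing all three germ layers, while labelled cells will probably give smaller growths or none, with poor germ-layer representation and possibly haemorrhagic, trophoblast-like tissue.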